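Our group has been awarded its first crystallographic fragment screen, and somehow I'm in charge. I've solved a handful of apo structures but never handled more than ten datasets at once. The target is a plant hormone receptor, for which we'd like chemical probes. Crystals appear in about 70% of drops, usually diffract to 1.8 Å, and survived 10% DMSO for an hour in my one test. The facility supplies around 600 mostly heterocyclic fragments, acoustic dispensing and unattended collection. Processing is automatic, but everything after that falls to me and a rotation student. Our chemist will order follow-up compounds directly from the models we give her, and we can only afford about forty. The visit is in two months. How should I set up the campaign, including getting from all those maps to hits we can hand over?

Build the campaign around PanDDA, which compares datasets to reveal weak binders that ordinary maps miss. It needs near-identical crystals, so spend your two months on reproducibility.

- Ask for a pilot now. Test 5, 10 and 20% DMSO for one and three hours, in triplicate, judging by diffraction. Check that packing leaves the hormone pocket accessible, ideally by soaking a known ligand. If it doesn't, look for another crystal form.
- Use one protein batch and seed into the facility's plates. At your success rate, 1,100 to 1,200 drops allows for repeats.
- Soak one fragment per crystal, and collect about 40 DMSO-only controls. Allow several days for harvesting, and track everything in the facility's database.
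- Refine one excellent reference model, then run DIMPLE and PanDDA, through XChemExplorer if available. Rehearse on a public dataset beforehand. If unit cells vary, cluster the datasets first.
- Build into the event maps, starting with your pocket and setting aside crystal contact sites. Refine bound and ground states together, since occupancies are often low.

Expect perhaps a few dozen hits across all sites. Your most expensive mistake would be a real hit modeled the wrong way round, because C, N and O look alike at 1.8 Å. Try each ring flip and tautomer against the hydrogen bonding, and check that the density matches the compound dispensed. You and the student should grade hits independently, then re-soak the important ones from fresh stock.

Give your chemist each model with its event map and a note saying whether the identity and orientation are secure or ambiguous, and go through them together. I'd spend about 25 compounds on three or four series, favoring interactions seen in several fragments, and save 15 for a second round. Check binding by SPR, ligand-observed NMR or hormone competition between rounds, bearing in mind that the original fragments may be too weak to register.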